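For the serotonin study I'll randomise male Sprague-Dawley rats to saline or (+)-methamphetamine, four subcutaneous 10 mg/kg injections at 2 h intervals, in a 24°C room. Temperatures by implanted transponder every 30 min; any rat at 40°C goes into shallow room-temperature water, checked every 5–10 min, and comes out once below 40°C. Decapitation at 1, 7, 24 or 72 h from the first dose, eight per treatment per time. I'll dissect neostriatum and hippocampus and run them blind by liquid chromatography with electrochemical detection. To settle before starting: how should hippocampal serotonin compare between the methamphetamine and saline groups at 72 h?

I start with what the detector measures, which is oxidation current from serotonin separated chromatographically from its metabolite and the catecholamines. In a hippocampal homogenate, that mostly reflects transmitter stored in serotonergic terminals. Methamphetamine itself should not mimic that peak, and if the treatment had no lasting effect, the groups would look alike at 72 hours.

Could the cooling produce that null result? Hyperthermia contributes strongly to methamphetamine toxicity, and keeping rats near normal temperature can protect them substantially. Here, though, cooling begins only at 40°C and ends as soon as they fall below it. In a 24°C room, with repeated doses, they can still spend hours well above their normal 37 to 38°C. To hide the depletion, the intervention would have to prevent most of that heat exposure, whereas this one mainly trims the dangerous peaks. I would expect it to improve survival and perhaps soften the loss, with a clear effect remaining.

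I also wonder whether an early fall could have recovered by then. The 72-hour sample comes 66 hours after the last injection, when the drug has essentially cleared. However, four doses of 10 mg/kg are a strongly depleting regimen in rats, and the loss of tryptophan hydroxylase activity and terminal function lasts well beyond three days. The hippocampus is among the vulnerable regions, so full recovery is unlikely.

I expect hippocampal serotonin to be clearly lower in the methamphetamine group at 72 hours, at roughly half the saline level, with about 30 to 70% of control as a rough plausible range. Rats that ran hotter will probably show the larger losses, which the transponder records will let you examine. I would keep the cooling rule as planned.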